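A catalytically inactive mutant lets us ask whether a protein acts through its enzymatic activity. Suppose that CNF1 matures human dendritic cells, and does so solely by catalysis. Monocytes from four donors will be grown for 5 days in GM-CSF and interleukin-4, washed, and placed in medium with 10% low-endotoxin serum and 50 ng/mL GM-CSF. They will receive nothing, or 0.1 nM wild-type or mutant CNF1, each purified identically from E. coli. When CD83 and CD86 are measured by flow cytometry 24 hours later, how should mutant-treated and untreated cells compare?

An inactive mutant is a clean control when the preparation brings nothing else that the cells can sense. That assumption deserves attention here, because proteins from E. coli can carry lipopolysaccharide, and monocyte-derived dendritic cells in serum respond to it by raising both CD83 and CD86. Identical purification would give similar contamination in both protein preparations, but none in the untreated wells.

The deciding factor is the dose. CNF1 is roughly 110 kDa, so 0.1 nM is only about 11 ng/mL. Appreciable maturation generally needs roughly 0.1 ng/mL of lipopolysaccharide or more, with slight responses possible at tens of picograms per millilitre. Reaching 0.1 ng/mL would require contamination near 1% of the protein's mass, or about 100 endotoxin units per microgram. A reasonably purified preparation carrying roughly 0.1 to 10 units per microgram would deliver only 0.1 to 10 pg/mL. An unusually dirty batch could matter, and an endotoxin assay would reveal it, but that is not the likeliest case.

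Washing, replating and withdrawing interleukin-4 could also shift the baseline slightly. All groups share those steps, however, and continued GM-CSF supports survival, so they should not separate mutant-treated from untreated cells.

Mutant-treated cells should therefore look essentially like untreated cells from the same donor, with little CD83 and baseline low to moderate CD86. Only wild-type CNF1 should clearly raise both markers.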